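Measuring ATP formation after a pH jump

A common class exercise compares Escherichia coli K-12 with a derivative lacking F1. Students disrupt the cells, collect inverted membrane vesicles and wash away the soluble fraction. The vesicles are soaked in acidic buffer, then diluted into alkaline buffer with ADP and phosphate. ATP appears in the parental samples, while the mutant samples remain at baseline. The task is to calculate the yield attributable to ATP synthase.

The choice of blank depends on the material. Whole starved cells lacking F1 can also be poor at making ATP by fermentation, which is why work on cells calls for both F1 and FO deletions, each checked with glucose. Here the fermentative enzymes were discarded with the soluble fraction of both strains, so the mutant is a sound blank as it stands.

Calculate the ATP gained per milligram of membrane protein, correct for a dilution at constant pH, and subtract the mutant value from the parental value. The remainder is the synthase-dependent yield.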